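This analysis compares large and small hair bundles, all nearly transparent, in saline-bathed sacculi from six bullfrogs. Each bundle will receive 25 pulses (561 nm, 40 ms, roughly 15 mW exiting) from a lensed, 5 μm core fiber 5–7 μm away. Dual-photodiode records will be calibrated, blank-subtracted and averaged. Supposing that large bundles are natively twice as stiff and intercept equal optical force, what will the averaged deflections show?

A dual photodiode responds to an imbalance of light across its halves, so stray laser light can masquerade as displacement. Blank subtraction removes most of this, although scattering by the bundle itself requires a laser-blocking filter. Any leakage would appear as an instantaneous step, distinguishable from a bundle's viscously slowed rise.

Real movement could also come from heating, which can move bundles through their transduction apparatus. Without any optical force, that would leave a slower response whose direction followed bundle polarity regardless of the beam's direction. To obscure the comparison, it would have to rival the mechanical deflection. Saline and transparent bundles absorb very little at 561 nm, and pigments in the cell body would probably give warming of roughly a degree or less, mostly where the beam enters the epithelium. A secondary contribution is plausible, but dominance or a substantial change in stiffness is unlikely.

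The beam carries a momentum flux of about 67 pN. Transferring even a tenth of that to a bundle of roughly 1 mN/m gives about 7 nm, which is measurable after averaging.

Since displacement equals force divided by stiffness, large bundles should deflect about half as far as small ones. Both should move along the beam's direction, settle within a few milliseconds, perhaps with some adaptive creep, and return after the pulse.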